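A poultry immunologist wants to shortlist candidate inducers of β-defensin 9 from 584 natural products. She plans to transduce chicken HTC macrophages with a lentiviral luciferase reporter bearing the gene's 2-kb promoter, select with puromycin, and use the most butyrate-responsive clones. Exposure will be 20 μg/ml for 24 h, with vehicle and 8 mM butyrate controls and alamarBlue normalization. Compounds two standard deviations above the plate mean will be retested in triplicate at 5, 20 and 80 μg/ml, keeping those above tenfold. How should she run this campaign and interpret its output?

Let's start with what earns a compound a place on the list: more light per unit of metabolic activity. A toxic compound could inflate that ratio by lowering alamarBlue, and colored or reducing natural products can disturb the dye directly. However, a tenfold artifact with unchanged luminescence needs about a 90% fall in the denominator. We would spot that easily by inspecting both raw signals, particularly at 80 μg/ml.

We should also ask whether the light reflects the native gene. Some compounds stabilize luciferase, and chromatin-active ones can relieve silencing at a lentiviral integration site. Stabilization usually gives modest increases, so the tenfold cutoff should remove much of it. Integration effects could account for individual hits, but butyrate also induces endogenous AvBD9, making it a relevant basis for choosing clones. We may favor butyrate-like mechanisms and miss compounds needing distant enhancers, which is acceptable for a shortlist.

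Finally, a few very strong hits can inflate a plate's standard deviation and hide moderate ones. That matters mainly if related actives share a plate. We can calculate the threshold from compound wells only, excluding butyrate controls, and check it against a median-based score.

She should run the campaign as planned, using a clone with stable, measurable baseline signal and clear separation between vehicle and butyrate on each plate. We would expect very roughly 10 to 30 primary hits, with a smaller set exceeding tenfold over vehicle on retest. She should rank those by raw and normalized induction at well-tolerated doses, allowing for a decline at 80 μg/ml from toxicity. The survivors are credible candidate AvBD9 inducers, ready for RT-qPCR of the endogenous gene in parental HTC cells and then primary chicken cells.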